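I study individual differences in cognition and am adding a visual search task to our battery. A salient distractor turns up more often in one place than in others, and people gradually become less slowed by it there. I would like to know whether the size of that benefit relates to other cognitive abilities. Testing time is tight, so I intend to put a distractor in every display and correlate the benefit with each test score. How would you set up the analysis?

Keep some displays free of distractors. Someone who is barely distracted has little to suppress, so your benefit partly reflects capture, and you need that baseline to separate them.

Using average correct response times, define the benefit S as rare minus frequent location, and capture C as rare location minus distractor absent. Use different rare-location trials for each or, better, estimate both hierarchically with correlated participant effects.

For every ability Y, give the raw and partial correlations with intervals. The partial is (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

Next, ask whether S distinguishes ordinary participants. Obtain reliabilities for all measures from thousands of random within-condition halvings, applying 2r/(1+r). Plot odd against even scores and flag bivariate outliers with a prespecified rule, such as squared minimum covariance determinant distance above 13.8. Show reliabilities and correlations with and without them.

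Claim a link with learning only when both checks leave it standing. If reliability nearly vanishes, a null tells you little. The evidence comes mainly from one colour-singleton task, so pilot these checks in yours.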